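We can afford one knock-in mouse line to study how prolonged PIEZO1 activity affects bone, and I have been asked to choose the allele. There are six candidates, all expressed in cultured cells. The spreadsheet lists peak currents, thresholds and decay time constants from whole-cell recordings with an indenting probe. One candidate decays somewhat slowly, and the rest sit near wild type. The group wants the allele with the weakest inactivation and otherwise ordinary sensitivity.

Sorting by time constant could cost us the best allele. A held probe keeps its position while the cell relaxes, so force falls and channels probably deactivate. Even a severely impaired variant could then shut on schedule, and further poking would not remove that bias. Above all, I must retest the five apparent negatives along with the slow candidate.

1. I will run cell-attached pressure clamp on all six and matched wild type, zeroing the resting potential with high potassium and holding at −60 mV.
2. I will apply 500 ms suction steps in 5 mmHg increments to about −80 mmHg. Each gets a one-second +5 mmHg prepulse, with around ten seconds allowed for recovery.
3. I will fit normalised peaks to I/Imax = 1/(1 + exp((P50 − P)/k)), where P is suction magnitude, P50 the midpoint and k the slope factor. This exposes sensitivity shifts.
4. At three near-saturating pressures, usually −50 to −60 mmHg, I will divide peak by end-of-step current, average, and compare statistically with wild type. Roughly 5 is ordinary, and roughly 2 suggests impairment.
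5. Since patches adapt, I will record a −60 mmHg response, allow recovery, and repeat it immediately after 500 ms at −20 mmHg. Conditioned divided by unconditioned peak should be around a half for wild type and closer to one if inactivation is weak.
6. I will give trains of six 250 ms pulses at −60 mmHg, with gaps from 50 to 1000 ms across trains. Wild-type peaks should dwindle. Steady peaks mean little inactivation or very fast recovery.

I will nominate the allele with low peak-to-end ratio, high availability and a near-normal P50, describing its defect as stretch-evoked. Poking may engage different gating pathways, and laboratories do not all see the same discrepancy. Before we order the mouse, I will check how my ranking compares with the spreadsheet's.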